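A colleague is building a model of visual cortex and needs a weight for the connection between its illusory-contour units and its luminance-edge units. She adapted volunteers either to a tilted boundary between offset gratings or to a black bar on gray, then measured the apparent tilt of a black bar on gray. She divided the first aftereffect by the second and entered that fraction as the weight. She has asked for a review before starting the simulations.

Tilt aftereffects weaken when adaptor and test have different backgrounds, even at equal mean luminance. Only her numerator suffers this mismatch, so the weight is probably too low. Before simulating, she should remeasure with the test bar drawn over continuous lines that copy the inducers without their offsets, keeping gray and orthogonal lines as comparisons. On each background, the aftereffect is the adapted minus the unadapted point of subjective vertical. She should rebuild the fraction with matched backgrounds in both terms, and expect it to remain well below one.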